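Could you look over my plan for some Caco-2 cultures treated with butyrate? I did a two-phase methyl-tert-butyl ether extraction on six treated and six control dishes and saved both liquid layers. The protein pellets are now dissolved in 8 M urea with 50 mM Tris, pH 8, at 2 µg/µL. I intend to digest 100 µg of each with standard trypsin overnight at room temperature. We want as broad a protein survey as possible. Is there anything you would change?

Overnight trypsin at room temperature is the usual choice, and its weakness appears when butanol/acetonitrile has left protein aggregated on silica beads. There it can miss a fifth or more of the proteins obtainable with heat-stable rapid trypsin at 60 °C, possibly because the aggregates are hard to reach. Your protein is already dissolved in urea, so that concern does not apply. Go ahead as planned.

1. Transfer 50 µL of each sample to a fresh tube, giving 100 µg of protein. Handle treated and control samples together.
2. Add TCEP to 5 mM and chloroacetamide to 20 mM, and allow about 30 minutes at room temperature for reduction and alkylation. Avoid heating, which promotes carbamylation in urea.
3. Bring the volume to 400 µL with 50 mM Tris, pH 8. This lowers the urea to 1 M and is the step to take most care over, since concentrated urea inhibits trypsin.
4. Add 2 µg of standard trypsin, a 1:50 ratio of enzyme to protein, and incubate for about 14 hours at room temperature.
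5. Stop the reaction with trifluoroacetic acid, checking that the pH is below 3.
6. Desalt the peptides, dry them, and redissolve them in your loading solvent.
7. Inject equal amounts in randomized order, and search every file with the same settings.
8. Review protein and peptide counts, sequence coverage and agreement among replicates before testing for butyrate effects. Use missed cleavages as a supporting check, since they describe only what was recovered.

This route suits your aim of a deep protein survey. It takes more handling than a single-phase bead extraction and tends to give more variable metabolite measurements, so look at replicate scatter when you analyze the polar layer. You have no need to buy a different enzyme.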